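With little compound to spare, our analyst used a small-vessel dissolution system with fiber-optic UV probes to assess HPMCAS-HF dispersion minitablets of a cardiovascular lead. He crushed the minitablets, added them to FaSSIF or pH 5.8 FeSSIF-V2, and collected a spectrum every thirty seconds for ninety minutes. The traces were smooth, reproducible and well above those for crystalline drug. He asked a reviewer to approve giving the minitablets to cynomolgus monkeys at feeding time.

Approval should wait for data in more acidic fed media. Frequent readings describe pH 5.8 very well, but a fed cynomolgus intestine reportedly lies anywhere from about 5 to 6. Toward 5, this polymer hardly dissolves, and drug can crystallize inside it while it soaks. Changing the instrument does not change that behavior.

Give the channels first to separate triplicates of FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, identical in other respects. Include FaSSIF and a crystalline formulation for comparison. Determine crystalline solubility in every medium, add at least about double that amount per unit volume, and divide each reading by that solubility. Check the probes against filtered samples, because particles scatter light.

Leave the minitablets whole and follow them for about five hours. Use agitation comparable to a standard paddle at 75 rpm, remembering that speeds do not transfer directly between vessel sizes. Crushing or vigorous mixing can conceal a gelling problem. In a separate arm, soak minitablets in gastric medium before the intestinal stage, as an hour can be enough for crystals to appear. Recover the solids for polarized light microscopy or powder diffraction, since a concentration trace cannot tell slow release from crystallization.

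Read all four fed conditions together. Ratios that remain near or below 1 at pH 5.0–5.5, beside a control indifferent to pH, should not be discarded as probe faults. They warn that feeding may cut AUC and Cmax and produce a much later, more erratic peak, particularly if the solids contain crystals. Do not assume recovery downstream. Ratios sustained above 1 everywhere are reassuring.

This interpretation rests on little animal evidence and may not hold for a slow crystallizer. Verify it by dosing both formulations in a fed/fasted crossover, drawing blood through 48 hours, including between hours 8 and 24. Suspect the dispersion if food delays it far more than the control.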